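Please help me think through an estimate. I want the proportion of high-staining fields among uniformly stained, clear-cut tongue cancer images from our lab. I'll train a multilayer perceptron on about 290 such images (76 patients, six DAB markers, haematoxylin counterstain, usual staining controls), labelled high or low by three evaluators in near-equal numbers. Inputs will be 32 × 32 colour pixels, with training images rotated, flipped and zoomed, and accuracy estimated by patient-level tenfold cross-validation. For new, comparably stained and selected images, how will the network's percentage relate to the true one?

The network's percentage should be close to the true one, taking your evaluators' judgement as the truth. Separating clearly high from clearly low DAB staining is mostly a matter of how much brown is present and how dark it is. That information survives reduction to 32 × 32 pixels, and splitting by patient gives a fair estimate of performance on new cases.

What could spoil this is that counting predictions also counts mistakes. The expected reported fraction is sensitivity × p + (1 − specificity) × (1 − p), where p is the true fraction. As an illustration, with sensitivity and specificity both at 95%, a true 50% reads as 50%, a true 40% as 41%, and a true 10% as 14%. Serious distortion therefore needs frequent or lopsided errors, or a new set in which one class is rare. Your classes are nearly balanced, the cases are clear-cut, and the new images will be stained and selected in the same way, so false highs and false lows should be few and should largely cancel.

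For these images, expect agreement within roughly a few percentage points, with no strong bias in either direction. Your cross-validated sensitivity and specificity will put a firmer number on that. Report the proportion with a confidence interval obtained by resampling patients, since fields from the same patient are correlated.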